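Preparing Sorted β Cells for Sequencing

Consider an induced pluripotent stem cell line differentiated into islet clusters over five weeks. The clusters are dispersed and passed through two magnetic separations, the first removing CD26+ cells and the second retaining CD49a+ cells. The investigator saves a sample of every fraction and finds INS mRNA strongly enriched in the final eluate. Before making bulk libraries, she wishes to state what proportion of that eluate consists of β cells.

Enrichment of INS shows that β cells were collected, but says little about what accompanied them. Somatostatin-producing δ cells can enter the same eluate and may amount to one cell in six. The evidence is limited and laboratories disagree, so the proportion must be measured for each line and protocol.

The essential choice is the antibody pair, which should be insulin (or C-peptide) with somatostatin. Pairing insulin with glucagon or the enterochromaffin marker SLC18A1 leaves δ cells as anonymous negatives.

Stain a sparsely plated aliquot, add DAPI, and assign several hundred cells to four classes according to whether they contain either hormone alone, both or neither. Estimated β purity is the insulin-only count divided by all nuclei, and δ carryover is the somatostatin-only count divided by the same total. Next, measure INS, GCG and SST in the saved CD26+, CD49a+ and flow-through samples. An SST maximum in the eluate supports co-purification.

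Where carryover is substantial, report both percentages, and co-stain the product of any important gene with each hormone before attributing it to β cells.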